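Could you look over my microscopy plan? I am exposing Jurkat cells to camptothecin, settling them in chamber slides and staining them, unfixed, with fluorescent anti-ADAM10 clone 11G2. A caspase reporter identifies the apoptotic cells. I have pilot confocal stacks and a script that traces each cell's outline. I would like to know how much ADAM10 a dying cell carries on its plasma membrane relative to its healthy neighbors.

Ordinarily you would compare rim fluorescence, but 11G2 can almost stop staining apoptotic T cells even while ADAM10-dependent shedding increases. The likely, unproven explanation is that exposed phosphatidylserine pulls its epitope against the membrane. Better optics cannot recover an antibody that never bound.

Add an antibody to another extracellular epitope, validated against knockout cells and surface biotinylation of sorted populations. For each antibody, divide background-subtracted apoptotic rim intensity by the corresponding live value, using intact cells only. A much lower ratio with 11G2 supports masking, while matching decreases support real surface loss.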